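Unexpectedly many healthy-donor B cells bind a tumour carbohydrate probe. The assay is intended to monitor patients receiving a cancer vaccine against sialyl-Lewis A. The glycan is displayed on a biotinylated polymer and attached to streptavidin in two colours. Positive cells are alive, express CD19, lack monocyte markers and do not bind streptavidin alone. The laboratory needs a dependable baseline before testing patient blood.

A possible cause is recognition of the probe's sialic acid by Siglecs on B cells. Because the glycan itself is bound, both colours appear, the decoy stays negative and the dump channel removes nothing.

The remedy is to block the receptor before adding probe. For group B Streptococcus capsules, which carry α2,3-linked sialic acid, the choice is unlabelled anti-Siglec-9 at 10 µg/mL. Even there the evidence is slight, and Siglec preferences depend on linkage, so test blockers afresh for this glycan.

1. Divide a sample among no blocker, anti-Siglec-9 at 10 µg/mL and antibodies against other candidate Siglecs. Try 15–20 minutes on ice.
2. Stain with your probe and an unrelated sialylated glycan on the same polymer, each with its own colour pair.
3. Choose the blocker that reduces cells binding both glycans while preserving cells that bind only one.
4. In blocked samples, count cells with exactly the intended two colours, and record cross-reactive cells separately.

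Do not rely on competition with matching unlabelled glycan alone, because it can occupy Siglecs too. Include the unrelated glycan as a control competitor.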